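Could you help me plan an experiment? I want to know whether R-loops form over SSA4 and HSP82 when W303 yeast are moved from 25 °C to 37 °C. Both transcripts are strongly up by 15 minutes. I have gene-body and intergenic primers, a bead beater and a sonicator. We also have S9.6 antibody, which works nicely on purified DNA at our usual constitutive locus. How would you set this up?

Use R-ChIP, in which tagged RNase H1 is crosslinked to chromatin and immunoprecipitated. S9.6 pulldown of purified DNA (DRIP) can miss acutely induced hybrids even when your usual locus works, probably because they do not survive extraction. Fixing before harvest matters most.

1. Prepare strains carrying tet-off FLAG-tagged yeast RNase H1 or empty vector. Keep them in 5 µg/mL doxycycline until 16 hours before harvest.
2. Grow both at 25 °C to OD600 0.5 and reserve unshifted portions. Add an equal volume of 49 °C medium to the rest and hold at 37 °C for 15 minutes.
3. **Fix before spinning.** Give 20 OD units 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for 10 minutes at their culture temperature. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Sonicate, clear for five minutes at 2,500 × g and keep 2% as input.
5. Bind to 25 µL anti-FLAG agarose overnight at 4 °C.
6. Wash twice each in lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
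7. Elute in TE with 1% SDS at 65 °C for 10 minutes. Add proteinase K and 250 mM NaCl, incubate at 42 °C for an hour and 65 °C for 30 minutes, and purify.
8. Run qPCR and estimate percent input as 2 × 2^(Ct_input − Ct_IP). Avoid normalizing to constitutive genes, which heat can repress.

Gene-body signal should rise with heat and exceed both the intergenic site and the heated empty-vector sample, since heavy transcription produces spurious ChIP signal.

Occupancy is indirect evidence, and excess active enzyme can remove some hybrids. The advantage over DRIP is also not established across genes. For support, check whether a linked phenotype strengthens in a THO mutant and weakens with RNase H1 overexpression.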